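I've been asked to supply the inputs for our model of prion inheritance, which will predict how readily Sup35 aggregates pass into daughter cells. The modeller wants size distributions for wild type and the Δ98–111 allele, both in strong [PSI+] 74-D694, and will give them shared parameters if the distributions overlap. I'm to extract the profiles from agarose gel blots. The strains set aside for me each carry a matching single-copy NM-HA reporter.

Those strains would hand the model a false equality. The deletion slightly enlarges aggregates, but with matching NM-HA present its size difference from wild type vanishes. Shared parameters would then describe my reporter strains and misrepresent the allele.

I need the parents that lack the reporter, compared by SDD-AGE with Sup35 antibody at equal Sup35 levels. Should a tag prove necessary, I'll put it on full-length Sup35 of each allele and verify that the shift agrees with the parents'. The profiles I send the modeller will come from the untagged pair.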